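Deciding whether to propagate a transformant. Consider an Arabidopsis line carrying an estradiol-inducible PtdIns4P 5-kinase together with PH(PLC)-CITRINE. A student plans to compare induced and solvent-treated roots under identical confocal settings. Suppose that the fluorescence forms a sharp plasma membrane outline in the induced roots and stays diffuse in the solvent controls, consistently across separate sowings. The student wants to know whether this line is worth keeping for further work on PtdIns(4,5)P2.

The line is worth keeping. To see why, consider the direction in which this reporter is known to fail. In Arabidopsis expressing inducible human PIP5K, PH(PLC)-CITRINE stays cytosolic in roots after 48 hours on 0.5 µM estradiol, even though seedling PtdInsP2 increases enormously. The resulting error is a missed increase, and it matters when someone proposes to reject a line for lack of recruitment.

Here the sensor does move to the membrane. It moves reproducibly, and only when the inducer is present. Whatever prevents recruitment in the negative cases, it gives no reason to dismiss this positive response. The student can read the images in the ordinary way, as evidence of an induced increase in PtdIns(4,5)P2 available to the sensor at the plasma membrane. Deciding to retain a line does not require knowing the exact size of that increase, so radiolabeling need not come first.

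The student should record the dose and exposure time, archive the paired images, and grow the line on for seed.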